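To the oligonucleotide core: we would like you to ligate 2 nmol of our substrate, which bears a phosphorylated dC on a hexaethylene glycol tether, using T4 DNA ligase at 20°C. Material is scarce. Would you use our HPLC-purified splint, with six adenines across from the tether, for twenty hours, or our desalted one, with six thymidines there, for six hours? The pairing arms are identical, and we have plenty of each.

Purity and time both favour the first, but in either design a loose tether faces a segment longer than itself. Such an arrangement works only if the longer piece gives way. If it stays straight, it props apart the very ends that you want joined.

Your tether usually spans about 19 Å, and six stacked bases span about 29 Å. Adenines stack strongly and probably hold that distance, whereas thymidines probably loop out. Expect the adenine splint to convert only about a tenth of your substrate even in twenty hours, so the apparently careful option would leave most of your scarce material unjoined.

Please send the thymidine splint. Bases facing a tether must either fit its span or fold out of the way, and at this length thymidines give roughly forty times more product than adenines in six hours. We would use 3.3 µM substrate, 4 µM ligase, 1.25 equivalents each of splint and acceptor, and no more than 33 µM ATP. We would also extend the incubation to twenty hours, which should lift the yield from about 60% to nearly 90%. When you next order, ask for just two thymidines. That length matches the tether and reaches about 90% in six hours.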